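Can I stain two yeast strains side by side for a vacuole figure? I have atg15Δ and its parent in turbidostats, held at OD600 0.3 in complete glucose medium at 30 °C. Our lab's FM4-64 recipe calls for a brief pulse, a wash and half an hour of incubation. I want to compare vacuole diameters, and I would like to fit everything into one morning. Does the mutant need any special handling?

Your recipe is fine for both. Special timing becomes necessary in early stationary cultures, where dye takes around 3 hours to label wild-type vacuoles and atg15Δ lags further, so each strain needs its own chase worked out. A turbidostat at OD600 0.3 in complete medium keeps cells growing exponentially, so that delay does not apply to you. Pulse them together, wash, and chase for your usual half hour. Glance at the transmitted light image to confirm the rims, as you normally would, and measure the diameters with the same settings.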